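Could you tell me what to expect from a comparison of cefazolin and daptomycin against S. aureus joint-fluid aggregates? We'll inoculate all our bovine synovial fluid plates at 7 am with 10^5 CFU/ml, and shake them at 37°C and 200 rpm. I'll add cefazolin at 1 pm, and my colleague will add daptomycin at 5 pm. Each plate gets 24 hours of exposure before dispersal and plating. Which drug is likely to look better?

Your two treatments start on cultures of different ages. When the material is still changing, arms treated at different times receive different material, and any effect of that gets credited to the treatment.

In shaken synovial fluid, S. aureus can be in 5–30 µm aggregates at about 6 hours and in visible clumps by about 9. Cefazolin, at 6 hours, may therefore meet the first form, and daptomycin, at 10, the second, possibly with more cells too. If clumps prove harder to kill, daptomycin will look unfairly weak. That direction isn't established, though, so I wouldn't predict a winner or trust the one this schedule produced.

Choose dosing times by aggregate size, and give both drugs at each. Infected joints can hold either form, so both are worth testing. Reports on timing disagree, and some setups clump within a couple of hours, so first run a drug-free pilot with your own isolate, fluid lot and plates. Inspect whole wells, stain with SYTO 9, and measure the aggregates' widest spans by confocal microscopy before, at and after 6 hours.

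You can then start both drugs when most cells are in 5–30 µm aggregates and no clumps show, and your colleague can start both on other plates once clumps are visible. Count dispersed parallel wells at each dosing, and compare the drugs within each size before calling either one better.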